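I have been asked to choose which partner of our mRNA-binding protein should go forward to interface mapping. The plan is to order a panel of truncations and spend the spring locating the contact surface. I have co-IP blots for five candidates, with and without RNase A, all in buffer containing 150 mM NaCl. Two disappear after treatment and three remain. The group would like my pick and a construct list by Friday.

Before ordering anything, I need to know there is a protein interface to map. Tightly packed particles may shelter bridging RNA at this salt, so our truncations could end up mapping RNA binding. How often such sheltering occurs is unknown. I will retest the three survivors by digesting with 100 µg/mL RNase A at 150, 450 and 600 mM NaCl, each beside an undigested twin. Any candidate whose partner/bait ratio drops against its twin leaves the shortlist. Those removed by salt alone stay unresolved. I will favor one that holds throughout, though direct contact will still need testing.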